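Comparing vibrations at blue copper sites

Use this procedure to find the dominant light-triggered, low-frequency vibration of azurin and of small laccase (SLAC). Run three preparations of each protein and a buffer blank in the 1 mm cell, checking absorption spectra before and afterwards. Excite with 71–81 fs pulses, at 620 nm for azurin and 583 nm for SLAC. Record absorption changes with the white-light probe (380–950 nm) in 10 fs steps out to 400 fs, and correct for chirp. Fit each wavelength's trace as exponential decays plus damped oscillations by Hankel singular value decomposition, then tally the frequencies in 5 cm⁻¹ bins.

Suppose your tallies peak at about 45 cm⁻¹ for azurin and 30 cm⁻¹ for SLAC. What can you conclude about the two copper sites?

Start by comparing the periods with the length of the record. A 45 cm⁻¹ vibration takes about 740 fs per cycle, and a 30 cm⁻¹ vibration about 1,110 fs. Your 400 fs scan therefore covers just over half a cycle for azurin and about a third for SLAC, and roughly the first 100 fs is affected by pump–probe overlap. The pulses are short enough to drive these motions and the 10 fs steps sample them amply, but the scan ends before either repeats.

Could the fit recover them anyway? The Fourier resolution is about 83 cm⁻¹, against a claimed difference of 15 cm⁻¹. Hankel decomposition can beat that limit with very clean data and a correct model. Here, however, the charge-transfer state decays in a few hundred femtoseconds, with cooling on a similar or longer scale, and a fraction of a damped cosine is easily exchanged for those larger decays. A modest difference in relaxation between the proteins could plausibly shift the fitted frequency by the whole 15 cm⁻¹.

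The tallies offer little protection. Bin placement might move a peak by about 5 cm⁻¹, which is secondary. More seriously, every wavelength and preparation shares the same short window and similar kinetics, so a biased fit can give a sharp, reproducible peak. Neither the blank nor the absorption spectra would reveal this.

You cannot conclude that the sites have different dominant vibrations or stiffnesses, or even that either number represents a vibration. At most, the early responses may differ. Extend the scans to at least 3 ps, giving about 11 cm⁻¹ resolution, and check that oscillations recur after subtracting the decays and keep their frequencies as you vary the fitting window and model order. If they die away within a cycle, report strongly damped relaxation without assigning a precise frequency.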